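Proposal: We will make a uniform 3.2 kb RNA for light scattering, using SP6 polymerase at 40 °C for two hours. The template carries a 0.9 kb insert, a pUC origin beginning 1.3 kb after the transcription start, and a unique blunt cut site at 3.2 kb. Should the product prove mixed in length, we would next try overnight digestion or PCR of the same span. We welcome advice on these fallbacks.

Review: Most of this RNA would be copied from DNA that was included only because it lies next door. An enzyme responds to such sequence whatever we intend by it, and a map lists only the functions that someone has recorded. If a stop is written there, every faithful copy of the template will inherit it.

Here the borrowed stretch is 2.3 kb of backbone, and both fallbacks preserve it. You could spend weeks perfecting the template and still measure too low an average molar mass.

My specific concern is the pUC origin, which can stop roughly half of the T7 polymerases that enter it, probably through a terminator-like sequence. SP6 polymerase is a relative, so I suspect the same, although that needs testing. Run a small, DNase-treated reaction on a denaturing gel, and look for a band whose length places its end within the origin. If there is one, replace both fallbacks with a redesign. Clone at least 1.9 kb of extra DNA between promoter and origin, and end the template at 3.2 kb, before the origin begins. Then repeat the gel, since the new DNA may have stops of its own.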